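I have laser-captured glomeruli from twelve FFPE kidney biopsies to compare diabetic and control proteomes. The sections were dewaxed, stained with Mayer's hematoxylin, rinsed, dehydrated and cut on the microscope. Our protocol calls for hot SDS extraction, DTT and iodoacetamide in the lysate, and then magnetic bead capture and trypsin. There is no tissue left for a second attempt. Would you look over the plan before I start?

Your protocol can run in the order written. That order causes trouble with H&E tissue, where reducing and alkylating in the lysate can sacrifice most of the peptide, probably because of eosin. Such samples need their proteins washed on beads first. Your sections received only hematoxylin, and nuclear staining alone does not produce that loss.

Extract and de-crosslink, then reduce and alkylate in the lysate as usual. Add 200 µg of beads to each microdissected sample, followed by 2.5 volumes of acetonitrile, and shake for 10 minutes. Give the beads two 70% ethanol washes and one acetonitrile wash. Digest in 50 mM ammonium bicarbonate at 37 °C overnight with trypsin at 1:50, and repeat the dose for four hours.

Some SDS may persist, so finish with a peptide clean-up. Bring the digest to 1% formic acid before raising acetonitrile to 95%, allow 10 minutes for binding, rinse with acetonitrile and elute in 2% DMSO. Include diabetic and control biopsies in every preparation batch.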